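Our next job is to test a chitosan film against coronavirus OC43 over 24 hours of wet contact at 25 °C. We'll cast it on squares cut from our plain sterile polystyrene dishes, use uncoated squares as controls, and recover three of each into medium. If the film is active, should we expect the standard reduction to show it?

You are relying on the uncoated support as your only comparator, so it matters what that support is. One that attacks virus would lower the control titre and hide an equal amount of the film's effect. This is how coatings on stainless-steel filter can be wrongly dismissed: the metal alone can account for about 4.5 log of OC43 loss in a wet day.

That requires an active support, and yours is ordinary dish plastic, the very surface used to measure background decay. Your controls already supply the inert, time-matched reference. Expect them to lose roughly a log or less, and an active film to fall below them. Go ahead with the standard protocol, and take uncoated minus coated mean log titre as the film's activity.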